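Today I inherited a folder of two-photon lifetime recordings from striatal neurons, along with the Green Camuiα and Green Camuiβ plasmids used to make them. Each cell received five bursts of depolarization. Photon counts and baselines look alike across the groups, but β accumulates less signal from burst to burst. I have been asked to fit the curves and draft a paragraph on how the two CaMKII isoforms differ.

CaMKII signals persist because subunits phosphorylate their neighbours, so these curves reflect how well each sensor assembles. I cannot assume that β tolerates two tags just because α does. Green Camuiβ appears to yield many smaller species, which could explain the weak accumulation however carefully I fit it.

My priority is therefore a sizing run. I will express both sensors and singly tagged α and β separately in HEK293 cells for two days, sonicate in buffered saline and ultracentrifuge. The supernatants will go over Superose 6, with excitation at 475 nm and detection at 507 nm. I need the fraction of fluorescence trailing each reference, plus a denaturing gel to exclude fragments.

I will back that up with correlation spectroscopy against a monomer, and with calmodulin-binding and autophosphorylation mutants. If β assembles badly, I will try untagged subunits or new linkers, then size and image again.

Native subunits might partly rescue assembly in these neurons, which lysate cannot tell me. My draft will describe a sensor difference and leave both assembly and isoform biology open.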